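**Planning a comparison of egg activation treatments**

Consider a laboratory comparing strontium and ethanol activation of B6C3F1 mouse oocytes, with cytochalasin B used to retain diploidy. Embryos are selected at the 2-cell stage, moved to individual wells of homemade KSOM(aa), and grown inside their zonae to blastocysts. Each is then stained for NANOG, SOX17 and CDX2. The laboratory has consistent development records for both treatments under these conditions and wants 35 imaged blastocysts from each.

The existing medium and records are a sound basis for this experiment. For each treatment, calculate the oocyte requirement as 35/(a × b × r), where a is the fraction becoming diploid 2-cell embryos, b is the fraction of those forming blastocysts, and r is the fraction recovered through imaging. Round upward and allow a margin for variation between batches. Divide each oocyte collection between the treatments, culture them side by side, and compare lineage counts as usual.

More preparation is needed when the two blastomeres of a parthenote are separated and grown apart. Such halves can largely fail in KSOM(aa), even where whole parthenotes and fertilized halves develop well. That work should begin with a single-step human IVF medium, such as SAGE 1-Step, and a comparison of media on the halves before numbers are fixed.

Here, each well holds a whole embryo within its zona. KSOM(aa) is adequate for bringing intact parthenotes to the blastocyst stage, and the recorded rates come from the same procedure. No additional medium screen is required.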